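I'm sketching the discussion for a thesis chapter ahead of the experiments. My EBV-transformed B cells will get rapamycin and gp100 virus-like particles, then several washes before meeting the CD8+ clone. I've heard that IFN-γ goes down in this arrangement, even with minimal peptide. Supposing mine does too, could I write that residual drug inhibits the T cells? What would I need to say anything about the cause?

I couldn't state that as the cause. What is established is the decrease: these cells elicit less IFN-γ after rapamycin despite extensive washing, with particles and with peptide that needs no processing. That probably means a shared step is suppressed. Drug surviving the wash is one possibility, and the B cells becoming poorer stimulators is another. Normal viability, uptake and surface MHC-I in the first three hours are expected and would not choose between them.

I'll start with a pilot of drug against vehicle, using subsaturating peptide and my normal washes. If IFN-γ holds, general suppression is unlikely in my setup and that paragraph needs rethinking.

The comparison that matters most comes next. I'll titrate particles and peptide to similar, subsaturating responses and run both at every dose in each line I use. I'll divide each response by its own vehicle value and compare the ratios directly, with uptake measured alongside. If they fall equally, I can write that the decrease probably reflects general suppression and gives no evidence of altered processing. If they differ beyond what uptake explains, I can raise an additional processing effect, in either direction, as a possibility.

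To locate the suppression, I'll mix untreated, peptide-loaded B cells with the clone, then add my usual number of washed, antigen-free B cells that have had rapamycin or vehicle. If the drug-treated bystanders lower IFN-γ, I can say that this points to carryover or another transferable factor. If they don't, I can say it suggests poorer stimulation, without excluding drug transfer during direct contact.

For now, the draft will describe probable suppression at a shared step and name both explanations as candidates. I'll schedule the bystander experiment before writing anything more specific.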